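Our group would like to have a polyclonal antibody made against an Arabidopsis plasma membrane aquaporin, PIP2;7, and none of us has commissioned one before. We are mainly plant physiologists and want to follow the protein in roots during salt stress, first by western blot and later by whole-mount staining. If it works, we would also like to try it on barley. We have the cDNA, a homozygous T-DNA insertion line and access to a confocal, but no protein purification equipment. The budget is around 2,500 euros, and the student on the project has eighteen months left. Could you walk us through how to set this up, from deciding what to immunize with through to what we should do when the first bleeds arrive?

I'd pay a company to make a peptide, immunize two rabbits and affinity purify the serum. This typically costs 1,000 to 2,000 euros, takes three to four months and needs no equipment from you. First check Agrisera's existing PIP2 antibodies, since one that passes your mutant test would save months.

- Align all thirteen Arabidopsis PIPs and choose 12 to 16 distinctive, hydrophilic residues, probably from the N terminus. Avoid membrane spans and the conserved C terminus, whose phosphorylation changes with salt. PIP2;8 will be the hardest to exclude.
- Include barley PIP2s in the alignment, but prioritize Arabidopsis specificity. In barley you may detect several isoforms or none, so validate it separately in barley roots.
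- Order the peptide coupled to KLH through a terminal cysteine, plus spare free peptide. Add a second peptide if there is another distinctive region and the budget allows.
- Screen pre-immune sera from several rabbits on root blots and choose the cleanest two, as rabbits often react with plant material.

While waiting, confirm by RT-PCR that your T-DNA line lacks the transcript, and practice preparing root microsomes.

When the bleeds arrive, aliquot and freeze them. Blot 10 to 20 micrograms of wild-type and mutant microsomal protein, trying serum at 1:500, 1:2,000 and 1:5,000 alongside pre-immune. Warm samples at 37 to 55 °C in SDS buffer with 100 mM DTT, because boiling aggregates aquaporins. Expect a monomer near 28 kDa and often a dimer near 55 kDa, both absent from the mutant. A residual band suggests other PIPs. First bleeds are often weak, so wait for the next boost before choosing the better serum for purification.

For whole mounts, fix in 4% paraformaldehyde, digest the walls, permeabilize and try purified antibody at 1:100 to 1:500, always beside the mutant. Match the root zone and salt treatment, because where PIP2;7 is scarce, convincing plasma membrane staining may come from other PIPs. Request a published fluorescent PIP2;7 line now, since antibodies that blot well can still fail in tissue.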